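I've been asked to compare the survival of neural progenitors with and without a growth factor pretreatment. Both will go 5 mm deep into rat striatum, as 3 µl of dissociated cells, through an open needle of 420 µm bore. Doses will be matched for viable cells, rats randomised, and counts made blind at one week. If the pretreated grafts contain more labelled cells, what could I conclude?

Unequal starting viability would be the usual objection, but matching the live doses answers it.

I do notice that an uncapped tube will be pushed through soft material with its payload aboard. Material can ride up inside and press on that payload. With a hydrogel column of axons, incoming brain can collapse the lengthwise arrangement, so the needle needs a tear-open sheath.

That damage requires an arrangement to collapse, though. My cells are dissociated and suspended in liquid, with no zones or tracts to lose, and an open needle is the normal way to deliver them.

A reliable difference would therefore mean that pretreatment leaves more graft cells at one week, although counts alone won't separate survival from proliferation. I'll use the bare needle for both groups, inject slowly, pause before withdrawing, and count as planned.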